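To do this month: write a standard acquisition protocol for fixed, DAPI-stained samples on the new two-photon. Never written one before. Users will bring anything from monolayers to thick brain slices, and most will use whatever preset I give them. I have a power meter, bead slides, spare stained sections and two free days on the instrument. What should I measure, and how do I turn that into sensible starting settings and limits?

I'd build three presets, for monolayers, sections and thick slices, each using the fastest settings that give reliable segmentation with little fading. Spend day one on the instrument and day two on samples.

1. After an hour's warm-up, measure power after each objective against the software percentage, at every wavelength you'll offer. Write the protocol in milliwatts, since percentages don't transfer.

2. Image beads of 0.2 µm or smaller for lateral and axial resolution. Check field uniformity with a dye solution or fluorescent slide, and choose a zoom that excludes the dim edges.

3. Compare DAPI from about 720 to 800 nm at equal power, with 760 nm as a reasonable default. Fix the detector gain and offset so that background stays above zero and bright nuclei don't saturate.

4. On fresh fields in your usual mountant, take 50 frames at roughly 2, 5, 10 and 20 mW, recording signal, noise and fading. Take a stack afterwards to exclude focus drift. Signal should rise three to fourfold when power doubles, until the dye saturates. Many dyes bleach more steeply than that, but fixed DAPI's bleaching can just keep pace with its signal. This may vary with wavelength and mountant, so divide fading per frame by signal per frame at each power. Where that ratio stays flat, more power with fewer averages saves time without extra bleaching.

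5. Image a thick slice, finding the power needed every 20 to 25 µm to hold nuclear brightness steady. Save that ramp, and note the depth where nuclei stop being separable.

6. Run each complete preset twice on one field, aiming for under 5% loss. Set the ceiling about a third below the power at which fading exceeds 10% or any damage appears.

With an objective near NA 1.0, start around 3 to 5 mW for monolayers and 5 to 10 mW at the surface of tissue, ramping upward in thick slices. Use 0.3 to 0.4 µm pixels, 1 µm steps, a 1 to 2 µs dwell and two averages. For fine nuclear detail, halve the pixel size and step, then recheck bleaching.

Keep the user version to one page, with an example of a good image. Tell people to let slides reach room temperature and keep settings identical across compared groups. Have a novice try it, then recheck power and beads monthly.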